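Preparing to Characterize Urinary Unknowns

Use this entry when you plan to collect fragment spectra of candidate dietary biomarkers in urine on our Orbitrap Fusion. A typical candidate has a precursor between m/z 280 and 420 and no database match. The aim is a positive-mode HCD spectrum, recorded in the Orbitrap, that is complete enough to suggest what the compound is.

1. Test before accepting the usual scan start of m/z 50. On a Fusion, it can weaken fragments above about 250, five times the start, hiding informative neutral losses. Experience varies from lab to lab.
2. Infuse a standard near m/z 400 with fragments above and below 250. An unknown cannot tell you which peaks are missing.
3. Alternate starts of 50 and 85 several times with other settings untouched, so that spray drift cannot pass for an effect.
4. Read absolute intensities, because normalization obscures gains. A repeatable increase above 250, with 85–250 nearly unchanged, marks an affected instrument.
5. If you move to 85 but need smaller ions, try an additional scan from 50. It costs cycle time and may not help, so confirm that it recovers them.

Does 85 guarantee a complete spectrum? It does not. Only a handful of spectra support it, and it drops all ions below 85.

Run the unknowns from 85 if step 4 shows that pattern. Stay at 50 if the heavy ions do not increase.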